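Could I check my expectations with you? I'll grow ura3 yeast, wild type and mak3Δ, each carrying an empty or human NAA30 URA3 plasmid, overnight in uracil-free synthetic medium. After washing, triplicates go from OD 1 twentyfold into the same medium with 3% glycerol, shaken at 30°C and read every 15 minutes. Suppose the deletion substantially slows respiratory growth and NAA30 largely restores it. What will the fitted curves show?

Let me start with the medium. I take the glycerol to be replacing glucose, so after washing, the cells must respire to grow. They begin at about OD 0.05, which leaves room for several doublings, and readings every 15 minutes are ample for doubling times of several hours.

Could leaving out uracil slow everything enough to hide the difference? All four strains carry a URA3 plasmid, including the empty-vector controls, so all make their own uracil and face the same selection. Synthetic medium does give slower growth than rich medium, and occasional plasmid loss costs a little, but those costs are shared. To mask a substantial respiratory defect, uracil supply would have to become the main limit on growth, which is unlikely with functional URA3 and the modest demand of cells growing on glycerol. I would keep the medium as it is.

All the cultures should show a lag while they adapt to glycerol, and the curves will develop over a few days. Wild type with empty vector will then climb steadily, and wild type with NAA30 should look much the same. The deletion with empty vector will rise clearly more slowly, with a lower fitted maximum growth rate, a longer doubling time and a lower OD while the wild type is approaching its plateau. The deletion with NAA30 will run close to wild type, perhaps slightly behind, showing that the human gene largely rescues the defect.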